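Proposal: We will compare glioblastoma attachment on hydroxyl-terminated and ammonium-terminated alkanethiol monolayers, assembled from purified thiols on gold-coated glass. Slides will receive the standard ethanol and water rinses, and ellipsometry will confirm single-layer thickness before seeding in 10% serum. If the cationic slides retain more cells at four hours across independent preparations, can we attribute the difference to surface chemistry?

Review: Purified ingredients, a short rinse and a charge comparison invite the question of whether one surface is merely coping better with fabrication residues. On cast thiol–acrylate gels, that is probably why charge can look indispensable until the finished gels have been dialyzed.

Such an artifact depends on a reservoir that rinsing cannot reach. A gel provides one in its swollen interior. A single molecular layer on solid gold has no such interior, and its whole surface is exposed to the rinse. Days of extraction would have no bulk material to act on.

I support the preparation as written. Rinse, seed both surfaces from one suspension, and count at four hours. A reproducible difference can be attributed to the surface chemistry, including its influence on adsorbed serum proteins.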